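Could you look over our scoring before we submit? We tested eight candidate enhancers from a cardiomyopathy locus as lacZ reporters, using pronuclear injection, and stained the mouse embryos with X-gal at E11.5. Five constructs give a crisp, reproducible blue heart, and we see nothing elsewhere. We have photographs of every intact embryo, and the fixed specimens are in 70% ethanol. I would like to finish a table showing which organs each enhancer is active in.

Your heart calls can stand, but cut sections before entering any liver as inactive. Liver staining can go unseen even in embryos that look clear-cut, probably because the organ is coloured by blood and sits directly beneath the heart. How often this happens is unknown, so check all eight constructs, starting with the five heart positives.

1. Tell whoever embeds them to use no xylene, which can dissolve the blue product.
2. Move the embryos through 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes per bath.
3. Cut 5 µm sections through heart and liver, and avoid xylene in dewaxing and mounting too.
4. Image in bright field without counterstain, then use haematoxylin and eosin to identify tissue. Confirm that the heart is still blue.
5. Look for stain inside liver cells, including erythroblasts, on at least two sections, alongside a nontransgenic control.

With random integration, three independent embryos must agree. Give positive/scorable counts and the examination method, and label unsectioned liver negatives "not detected in whole mount".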